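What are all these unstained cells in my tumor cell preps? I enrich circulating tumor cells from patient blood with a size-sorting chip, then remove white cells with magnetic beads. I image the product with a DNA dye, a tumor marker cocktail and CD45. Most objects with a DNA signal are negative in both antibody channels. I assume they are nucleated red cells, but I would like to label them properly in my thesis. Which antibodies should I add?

Add fluorescent concanavalin A, a lectin that binds nuclear envelope glycans, because your largest background class may be bare nuclei. They can sort by size with whole cells, but lack the surface antigens that beads and lineage antibodies need. Adding only antibodies could leave about half the background unnamed, and erythroblasts may be a much smaller group.

Stain for DNA, tumor markers, concanavalin A, CD45/CD16, glycophorin A and CD41. The lectin also binds cell surfaces, so set its threshold using intact cells and deliberately isolated nuclei.

Exclude tumor-positive events, then assign those positive for just one of the four classifying stains. Concanavalin A marks bare nuclei, CD45/CD16 leukocytes, and glycophorin A erythroblasts. Continuous CD41 with matching morphology marks megakaryocytes, while dots are attached platelets. Leave other patterns unclassified.

Report each class per milliliter of blood and as a fraction of all DNA-positive, tumor-negative events. Together they can cover over 90%. Evidence for these proportions is limited, so confirm in brightfield that your scored nuclei lack cytoplasm, and process healthy blood alongside.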